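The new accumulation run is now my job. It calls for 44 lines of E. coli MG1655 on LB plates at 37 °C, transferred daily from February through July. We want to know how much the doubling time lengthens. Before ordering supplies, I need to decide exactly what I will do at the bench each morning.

My instinct is to scoop out the middle of a colony, since it all comes from one cell. But in this system, repeating that gives slower-growing, more stress-tolerant lines than taking the edge, so my doubling times would partly reflect my aim. Switching to edges would just favor another region. I need cells drawn in proportion to their abundance, which means ordering tubes and PBS. I'll mark plates before spreading, take the nearest colony at 24 h every time, vortex all of it in PBS, and plate a dilution for the next day's single colonies.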